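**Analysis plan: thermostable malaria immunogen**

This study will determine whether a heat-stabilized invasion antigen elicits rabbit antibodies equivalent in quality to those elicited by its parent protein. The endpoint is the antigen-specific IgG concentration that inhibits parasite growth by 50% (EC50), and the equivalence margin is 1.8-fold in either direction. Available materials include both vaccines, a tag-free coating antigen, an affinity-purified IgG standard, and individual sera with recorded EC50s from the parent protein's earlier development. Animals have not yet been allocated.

The parent vaccine will be given again, on its original regimen, within this study. One batch of rabbits will be randomized among parent, stabilized and negative-control groups, sharing a facility, immunization period and final-dose-to-bleed interval. Earlier sera cannot substitute, because potency per microgram can move two- to threefold between identically vaccinated cohorts, even when assayed together. Evidence for this is sparse, and matching breed and schedule is not a proven safeguard.

Group size n will keep t × s × √(2/n) well below log 1.8, where s is the between-animal standard deviation of log EC50 and t is Student's critical value.

All samples will be quantified together and titrated with groups balanced across plates. Four-parameter logistic fits against log specific IgG will give individual EC50s, with lower bounds for animals never approaching 50% inhibition. Equivalence requires the confidence interval for the concurrent groups' geometric mean ratio to lie between 1/1.8 and 1.8.

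Earlier sera will form a separate bridging group. Disagreement with their recorded values will suggest drift or storage damage. Failing that, disagreement with the fresh parent group will suggest a cohort or lot effect.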